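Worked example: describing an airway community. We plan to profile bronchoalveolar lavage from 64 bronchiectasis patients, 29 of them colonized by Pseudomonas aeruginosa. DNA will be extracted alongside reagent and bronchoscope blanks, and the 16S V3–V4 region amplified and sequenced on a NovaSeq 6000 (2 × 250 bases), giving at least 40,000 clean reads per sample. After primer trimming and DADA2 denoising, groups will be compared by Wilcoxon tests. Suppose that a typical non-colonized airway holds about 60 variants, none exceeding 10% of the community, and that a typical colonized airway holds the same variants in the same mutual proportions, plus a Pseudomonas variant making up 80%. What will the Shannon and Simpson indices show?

With Pseudomonas taking 80% of the reads, only about 8,000 of 40,000 remain for everything else, so we should ask whether rare variants will disappear. That still averages about 130 reads for each of 60 variants, and even one making up 0.1% of the background would receive about eight. Anything rarer contributes very little to either index, so depth will not alter the comparison.

Suppose the non-colonized Shannon index is roughly 3.5, using natural logarithms, against a maximum of 4.1 for 60 variants. The colonized value is −0.8 ln 0.8 − 0.2 ln 0.2 + 0.2 × 3.5, or about 1.2.

For Simpson, the non-colonized sum of squared proportions might be roughly 0.04. With colonization it becomes 0.8² + 0.2² × 0.04, or about 0.64. Expressed as one minus this sum, diversity falls from about 0.96 to 0.36.

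Both indices will therefore be much lower in colonized airways, and Wilcoxon tests on 29 versus 35 patients should detect this easily. The fall reflects reduced evenness, since all the original variants are still present.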